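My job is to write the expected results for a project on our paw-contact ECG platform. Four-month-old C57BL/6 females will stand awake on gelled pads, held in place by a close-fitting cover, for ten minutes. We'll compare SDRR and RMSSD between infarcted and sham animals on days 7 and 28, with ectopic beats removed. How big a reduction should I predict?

The size of a reduction is capped by where the measurement starts. When the test conditions have already used up most of the downward range, even severe disease registers weakly.

The electrodes here are gentle, but that cover is still restraint. Restrained C57BL/6 mice run fast and steady, probably under predominantly sympathetic control, and a large infarct can leave their variability where it was. I suspect we'd see little or no reduction, and be tempted to say that autonomic regulation was spared. I can't be sure, since this is a different device and the picture across laboratories is mixed.

I'll make the prediction conditional on a pilot: ten-minute recordings under that cover, after our usual acclimatisation, from C57BL/6 and B6129SF1/J females. Such C57BL/6 × 129 hybrids can show triple or quadruple the baseline, and a post-infarction drop of 60–80%. If ours are severalfold higher, I'll switch to them and power for a smaller drop, because applying that figure to purchased mice against shams is an extrapolation. With only about half likely to survive, I'll request two females for every infarcted animal we need.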